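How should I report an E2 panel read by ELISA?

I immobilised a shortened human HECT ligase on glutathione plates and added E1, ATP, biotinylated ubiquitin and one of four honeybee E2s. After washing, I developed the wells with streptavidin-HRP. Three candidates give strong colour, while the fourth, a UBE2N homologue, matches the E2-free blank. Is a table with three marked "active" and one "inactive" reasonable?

Best answer: Neither label is justified yet. Colour above that blank says the reaction needs something you added, but the protein might help without ever holding ubiquitin. Truncated HUWE1 can respond that way to a noncatalytic E2 variant. The evidence is narrow and the mechanism unknown, so check your own system.

For each candidate, swap the active-site cysteine for alanine, because serine can still accept ubiquitin. Confirm that the mutant folds and cannot load, then plate it at the same concentration as its parent. Also give each E2 up to ten minutes with just E1, ubiquitin and Mg-ATP, and run samples with and without reductant. You want an adduct about 8.5 kDa larger in the unreduced sample only.

Write "active" when you have that adduct and the mutation abolishes the colour. If colour persists, write "undetermined" and try less enzyme or a compatible RING ligase.

Test the UBE2N homologue's loading alone, since partners can deplete the adduct, but assay ligation both with and without its variant partner. Your washes discard free chains, so blot the whole reaction for those and for monoubiquitinated products.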